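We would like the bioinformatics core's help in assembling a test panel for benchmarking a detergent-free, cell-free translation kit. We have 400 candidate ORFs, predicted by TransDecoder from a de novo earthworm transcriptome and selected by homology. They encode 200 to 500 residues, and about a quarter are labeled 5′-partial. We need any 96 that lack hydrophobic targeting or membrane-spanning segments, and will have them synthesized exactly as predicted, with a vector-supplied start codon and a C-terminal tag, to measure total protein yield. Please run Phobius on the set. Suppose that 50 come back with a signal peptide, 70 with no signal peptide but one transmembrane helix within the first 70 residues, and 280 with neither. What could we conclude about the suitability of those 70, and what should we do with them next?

I haven't run Phobius here, so I am treating your counts as hypothetical.

The natural reading is that the 70 carry N-terminal membrane anchors. Could some be miscalled signal peptides? Certainly, but either feature violates your criterion, so distinguishing them would change nothing.

The 5′-partial ORFs differ from the complete ones because their first residues need not be the native N-terminus. An apparent anchor could therefore be an internal helix of a longer protein. However, you will synthesize exactly what was predicted, so the hydrophobic segment will be in the product wherever it sat originally. The same holds for a wrongly chosen start site, and neither the added methionine nor the C-terminal tag removes it.

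Could truncation make the 280 look misleadingly clean? Some may be secreted proteins whose signal peptides are missing from the assembly, but those will also be missing from your constructs. Such fragments might fold poorly, which would matter much more if you were measuring activity or soluble yield rather than total yield.

Finally, a few of the 70 could be false positives, such as buried helices in soluble proteins, and even real anchors need not prevent translation. Rescuing or trimming them would be worthwhile only if candidates were scarce, and you have 280 for 96 places.

We could conclude that the 70, as they would be synthesized, are predicted to contain a segment you want to exclude, without concluding anything firm about their native localization. Set them aside with the 50, do no further analysis on them, and choose any 96 of the 280. I am confident in that choice and expect nearly all of those selected to meet your criterion.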